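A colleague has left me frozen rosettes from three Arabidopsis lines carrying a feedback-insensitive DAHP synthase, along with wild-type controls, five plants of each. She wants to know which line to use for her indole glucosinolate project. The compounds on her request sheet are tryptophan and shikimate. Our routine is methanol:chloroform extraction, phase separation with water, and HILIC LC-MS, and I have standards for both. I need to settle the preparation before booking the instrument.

The genotype makes me pause, because plants like these can accumulate a great deal of arogenate. In an unbuffered extract, about half of that turns into phenylalanine, and prephenate similarly decays to phenylpyruvate. If she wanted phenylalanine or those precursors, I would separate the phases at pH 10, keep the extract alkaline, and resolve arogenate from phenylalanine on the column.

Her sheet, though, lists only tryptophan and shikimate. Neither is a product of that decay, and both are measured well with either extraction. Changing the preparation would gain her nothing, so I will use our routine.

I will extract 30–40 mg of frozen powder in cold methanol:chloroform with norvaline as the internal standard, centrifuge, and split the phases with chloroform and water. Then I will dry the upper phase, resuspend it, and run the samples in random order alongside both calibration curves. After correcting for recovery and fresh weight, I can compare each line with wild type and send her the tryptophan and shikimate values as they stand.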